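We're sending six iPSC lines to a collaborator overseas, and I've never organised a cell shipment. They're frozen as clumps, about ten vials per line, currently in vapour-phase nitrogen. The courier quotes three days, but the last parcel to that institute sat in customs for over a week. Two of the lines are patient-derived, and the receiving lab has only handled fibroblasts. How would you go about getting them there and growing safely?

I'd use a liquid nitrogen dry shipper, hired through a specialist courier that handles customs. Ask for a validated hold time of at least 14 days, preferably 21, and a temperature logger. It must stay upright, as tipping shortens that considerably. Dry ice is a cheaper fallback, but only with about 20 kg and guaranteed replenishment in customs.

Start the paperwork now, since it can take weeks. You need a material transfer agreement, confirmation that consent and ethics approval cover sending the patient lines abroad, and any import or export permits. Have your safety office confirm the classification, commonly exempt human specimen or UN3373, mention any genetic modification, and find a trained person to pack them. Use coded labels, and get the recipient's customs broker to approve the invoice beforehand. Ask what held up the last parcel, too.

Meanwhile, thaw one vial per line to confirm recovery, mycoplasma status and STR identity. Send three per line on a Monday, avoiding holidays at either end, which leaves about six at home. Include passage numbers, karyotypes, your protocol and photographs of good and differentiated colonies. On arrival, vials should go straight into vapour-phase nitrogen.

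The first thaw is probably the bigger risk, so have them stock your exact medium and matrix and practise on a robust control line, with you on video. They should thaw quickly at 37°C, add medium dropwise, spin at 200 g for three to five minutes, and plate into one or two coated wells of a six-well plate, with 10 µM Y-27632 for the first 24 hours. Warn them against fibroblast habits: these cells need intact clumps, daily feeding, and passaging with 0.5 mM EDTA at 70 to 80% confluence.

Once the control has passaged well twice, they can thaw the rest and bank ten vials of each early. If it struggles, arrange hands-on training before they touch the patient lines.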